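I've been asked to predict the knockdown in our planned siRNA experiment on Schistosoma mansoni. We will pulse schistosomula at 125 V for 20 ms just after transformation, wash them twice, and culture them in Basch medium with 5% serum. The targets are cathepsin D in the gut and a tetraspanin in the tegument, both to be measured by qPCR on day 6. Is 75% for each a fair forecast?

What strikes me is that contact with the reagent lasts only minutes. That assumes the entry step does all the loading. But an organism that feeds on its surroundings can keep dosing itself for days, and a method's reputation may rest on that unnoticed supply.

Our two washes would cut the supply off. If it matters for siRNA, the forecast is too high, especially for cathepsin D, and we might read a delivery difference as evidence that one siRNA is better designed.

With long dsRNA, worms of this age can owe most of their silencing to continued soaking, probably because they swallow it almost from the start. A pulse and wash gives around 0–15% for gut genes and 50% for tegument genes, while soaking alone gives upwards of 75% for both. I can't transfer those numbers, though. Labs disagree even about long dsRNA, and a pulse may do more for a small duplex.

So I won't promise 75%. I'll split one preparation four ways: soak only, pulse and soak, pulse and wash, and pulse before adding siRNA. Each gets an irrelevant-siRNA control. If the washed worms fall well short of the soaked ones, we should leave the siRNA in for all six days.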